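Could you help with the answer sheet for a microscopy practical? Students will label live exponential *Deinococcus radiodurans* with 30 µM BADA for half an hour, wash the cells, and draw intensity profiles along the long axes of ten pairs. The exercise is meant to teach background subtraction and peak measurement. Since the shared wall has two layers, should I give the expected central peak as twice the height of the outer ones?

That calculation converts an amount of material into an amount of light, which requires every layer to be labelled equally. When a dye depends on living cells to install it, geometry alone can't tell you the brightness. Two layers without dye are dimmer than one with it.

Your central peak is the septum, and your sheet would greatly overestimate it. Students with good preparations would think they had failed, or that their pairs were single cells.

With this organism and pulse, BADA appears in the peripheral wall and is all but absent from septa, even though they are growing. This is an observation that still lacks an explanation. Tell students to expect two outer peaks with little or nothing between them, and give no numerical ratio, since faint septal labelling hasn't been excluded.

Have them add 15 µM Nile Red 15 minutes into the pulse, then wash at 30 minutes and profile each channel. The membrane stain will supply the central signal that the green trace lacks. An advanced group could chase for one doubling, about 130 minutes in rich medium, and measure how both the green wall and the red-only, septum-derived wall lengthen.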